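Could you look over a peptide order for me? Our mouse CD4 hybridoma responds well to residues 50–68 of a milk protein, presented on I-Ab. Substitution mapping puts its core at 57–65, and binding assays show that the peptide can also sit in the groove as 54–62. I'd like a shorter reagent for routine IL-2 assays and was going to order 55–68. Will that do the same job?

Order 53–68 as your default. With P1 at 57, this retains the native flank through P-4. Your proposed peptide keeps the conserved P-2 and P-1 backbone contacts, but the next two residues outward can be worth severalfold in potency.

Keep residue 54 even though it anchors the other register. Deleting it may cost more than any competition does, so remove it only if that improves activity or you need a single register. Leave the core unchanged.

The evidence for P-4 comes mainly from one epitope on one allele, so check yours. Titrate the parent beside 53–68, 54–68 and 55–68, with matching terminal chemistry. Include 53–68 with glycines at 53 and 54 to distinguish length from side-chain effects, bearing in mind that glycines may restore only part of the activity.

Fit response = baseline + (maximum − baseline) × dose / (EC50 + dose). Adopt a shorter peptide only when both its EC50 and its maximum match the parent's in repeated runs.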